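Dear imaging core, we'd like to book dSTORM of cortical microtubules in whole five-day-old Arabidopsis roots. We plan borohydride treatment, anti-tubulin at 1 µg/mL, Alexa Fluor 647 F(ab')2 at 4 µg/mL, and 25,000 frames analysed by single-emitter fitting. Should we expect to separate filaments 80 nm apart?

Your plan puts plenty of label into a thick specimen, then locates molecules one at a time. Any such method needs each flash to stand alone against a dim background, and extra label adds both neighbours and glow.

Here the cell wall restricts TIRF, so you must illuminate deeper and excite out-of-focus dye, while crowded bundles give overlapping blinks. Your pairs could merge, or you may see no recognizable filaments at all. Labs report mixed results, so check this on your own roots.

Ordinary secondary concentrations can be far too high for root dSTORM. Keep the primary at 1 µg/mL, and bring roots stained with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, for three hours at 37°C. We'll choose the most precise condition that leaves filaments continuous, probably 0.04-0.1 µg/mL. At that setting, 80 nm neighbours should be separable.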